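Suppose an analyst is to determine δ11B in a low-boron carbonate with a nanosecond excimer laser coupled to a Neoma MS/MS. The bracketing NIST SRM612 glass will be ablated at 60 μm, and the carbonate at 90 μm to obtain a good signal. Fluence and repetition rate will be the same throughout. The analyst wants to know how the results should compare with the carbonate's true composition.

**Will the mean be high, low or correct?**

Expect it to be high. On this system, carbonate δ11B rises as the sample beam is widened beyond the glass beam. A plasma-loading model predicts a fall, and Neptune instruments show one, so either would give you the wrong sign.

**What would equal beams give?**

With both at 50 μm or both at 80 μm, at about 4.5 J/cm² and 12 Hz, means should agree with reference values within uncertainty. Reproducibility is typically better than 1‰ once 11B reaches about 40 mV. For a weak signal, 80 μm is the better choice.

**How can the analyst see what their own unit does?**

Another Neoma or different tuning may respond differently. Keep the glass at 60 μm and measure a homogeneous, boron-rich carbonate standard in interleaved triplicates at half, equal and double the area, or roughly 42, 60 and 85 μm. Judge all three against the accepted value, since using the matched result as zero conceals any error in it. For the unknowns, set both beams to 80 μm.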